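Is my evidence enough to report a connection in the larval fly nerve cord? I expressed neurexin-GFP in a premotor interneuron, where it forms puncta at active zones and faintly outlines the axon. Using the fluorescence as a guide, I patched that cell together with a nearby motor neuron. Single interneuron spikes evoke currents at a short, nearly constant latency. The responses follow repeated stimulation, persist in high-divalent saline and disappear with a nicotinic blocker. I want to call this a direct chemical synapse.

Yes, those recordings support a monosynaptic cholinergic connection, and you can analyze them in the standard way.

A neurexin fusion becomes a concern when it carries a ligand for synthetic Notch tracing. Ligand left outside synapses is thought to activate receptors on cells that merely touch the axon, so non-partners light up even though the staining looks presynaptic. In that experiment you would begin with synaptobrevin or syndecan fusions and reject any that label known non-partners above driverless background. Not every lab sees the same behavior, so you would need to check it in your own preparation.

Your fusion carries GFP and served to guide a pipette. The evidence for connectivity is the current that follows a spike in the identified cell, and fluorescence on the shaft does not produce that current. You therefore have no tracing ligand to validate or replace.

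Report latency, jitter, amplitude and failure rate, together with the number of connected pairs out of those tested. Include the high-divalent and blocker traces, and state your conclusion.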